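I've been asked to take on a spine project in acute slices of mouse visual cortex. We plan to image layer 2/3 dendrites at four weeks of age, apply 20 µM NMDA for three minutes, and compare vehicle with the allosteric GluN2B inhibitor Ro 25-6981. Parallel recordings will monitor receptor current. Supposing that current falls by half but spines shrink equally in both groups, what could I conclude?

I'd be letting an inhibited receptor stand for a missing one. But a protein with one activity suppressed still touches its partners, and those contacts may be what produces the effect. I'm reminded of catalytically dead polymerase added to DNA replication complexes. It ought to shorten synthesis runs, yet with human polymerase delta they may even lengthen, possibly because the dead enzyme still steadies the helicase that unwinds the DNA.

What would my receptor keep? Ro 25-6981 binds the amino-terminal domain and reduces ion flow, leaving agonist free to bind and the cytoplasmic tail intact. In hippocampal CA1, shrinkage needs that binding and that tail, and survives the drug even with current halved. For cortex this is only a suspicion, but writing "GluN2B is dispensable" could discard the right subunit. I could say only that shrinkage tolerates reduced current.

To test dependence, I need to block agonist binding. I'll add a group with 2 µM conantokin-G, which competes at the GluN2B glutamate site, starting 40 minutes before recording and continuing throughout. I'll also try the pore blocker MK-801. If cortex behaves like CA1, shrinkage at 50–60 minutes should survive MK-801 and largely disappear with conantokin-G.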